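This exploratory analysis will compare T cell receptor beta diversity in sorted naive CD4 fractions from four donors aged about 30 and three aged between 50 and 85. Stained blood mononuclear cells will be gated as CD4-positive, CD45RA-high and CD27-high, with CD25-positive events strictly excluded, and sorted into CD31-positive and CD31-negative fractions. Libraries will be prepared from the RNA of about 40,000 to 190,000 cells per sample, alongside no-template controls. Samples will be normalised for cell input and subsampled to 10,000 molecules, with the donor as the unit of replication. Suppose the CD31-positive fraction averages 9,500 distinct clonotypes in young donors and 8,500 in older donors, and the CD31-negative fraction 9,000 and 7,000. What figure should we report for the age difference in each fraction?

Counting distinct clonotypes among 10,000 molecules measures diversity at a fixed depth. The count falls as more molecules come from the same clones, and matching cell input and depth makes donors comparable.

The strict CD25 gate removes regulatory T cells, along with some weakly positive conventional naive cells that may be commoner in older donors. That would matter for an estimate covering every naive CD4 cell. Our comparison is between defined CD25-negative fractions, gated identically at both ages, so it does not call for an adjustment.

We will report 1,000 fewer clonotypes per 10,000 molecules in older donors for the CD31-positive fraction, a reduction of about 11%, and 2,000 fewer for the CD31-negative fraction, a reduction of about 22%. Both figures will be labelled with the gate and sampling depth, since they are not percentage losses from the whole repertoire. We will show all seven donors' values with donor-based confidence intervals, and treat the larger decline in the CD31-negative fraction as exploratory, given groups of four and three.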